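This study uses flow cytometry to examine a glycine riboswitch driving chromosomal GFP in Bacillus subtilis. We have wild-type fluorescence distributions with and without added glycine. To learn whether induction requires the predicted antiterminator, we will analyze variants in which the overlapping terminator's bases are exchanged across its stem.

Cells fluoresce whenever polymerase passes the terminator, whether through antitermination or terminator failure. Even four loop-end pair flips can cause such failure with pairing, GC content, and U-tract preserved. Because that threshold may not generalize, we will accumulate flips individually from each end of the overlap. Every variant, and the wild type, will also be run without the aptamer and upstream antiterminator strand. Only variants whose shortened version stays about as dim as the shortened wild type will test the model. Among these, low fluorescence regardless of glycine supports it.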